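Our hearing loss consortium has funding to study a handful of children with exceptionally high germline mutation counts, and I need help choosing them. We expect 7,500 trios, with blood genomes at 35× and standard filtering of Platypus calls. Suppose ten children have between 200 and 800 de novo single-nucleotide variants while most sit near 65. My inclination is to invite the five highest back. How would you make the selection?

Ranking by count risks spending your budget on inherited variants. When most of a parent's blood cells lose the transmitted allele across a region, the child's variants there look new and survive filtering. Expect this to explain roughly half of your extreme outliers, with most others being true hypermutation.

1. Fit a negative binomial, identity-link regression on both parental ages. Flag high studentized residuals against t with N − 3 degrees of freedom at P < 0.05/N, for N trios.
2. Plot each outlier's calls by position, looking for a cluster on one chromosome.
3. Within clusters, calculate each parent's heterozygous-to-homozygous ratio. Look for a drop in one parent, with low-level alternate reads at the called sites.
4. Where clustering and loss coincide, treat the calls as probably inherited and exclude the trio.
5. Inspect the other outliers' reads and data quality, removing poor trios.
6. Refit, because the excluded trios can hide a few real outliers, and check any newcomers in the same way.

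Invite up to five families from the clean outliers with the largest excess in that second fit.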